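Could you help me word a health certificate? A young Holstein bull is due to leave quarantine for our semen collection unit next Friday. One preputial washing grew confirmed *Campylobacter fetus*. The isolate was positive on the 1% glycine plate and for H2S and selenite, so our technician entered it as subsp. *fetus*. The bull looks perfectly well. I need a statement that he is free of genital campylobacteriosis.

Hold the certificate, keep the bull in quarantine, and send the isolate for genetic typing. Subsp. *venerealis* biovar intermedius can give all three of your results, since it tolerates glycine up to 1.1%, and carrier bulls look healthy. For now, the record should read "*C. fetus*, subspecies undetermined; *venerealis* not excluded."

While you wait, find out whether it grows above 1.1%, which a biochemical call of *fetus* requires. Use paired plates at 0, 1.0, 1.1, 1.2, 1.3 and 1.5%, counting blood in the volume. Inoculate at McFarland 1 and read after three microaerobic days at 37°C. Given your other reactions, clear growth at 1.2% or higher favors *fetus*, while a lower ceiling points to intermedius.

This scheme is only lightly tested, so run genotyped *fetus*, *venerealis* and intermedius beside it. Each must grow at zero, with *fetus* alone clearing 1.1%.

Ask the reference laboratory about ISCfe1, which indicates *venerealis*, and *tcyB*, which intermedius retains and classical strains have lost. Genome phylogeny can settle the rare exceptions. Base the certificate on their answer.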